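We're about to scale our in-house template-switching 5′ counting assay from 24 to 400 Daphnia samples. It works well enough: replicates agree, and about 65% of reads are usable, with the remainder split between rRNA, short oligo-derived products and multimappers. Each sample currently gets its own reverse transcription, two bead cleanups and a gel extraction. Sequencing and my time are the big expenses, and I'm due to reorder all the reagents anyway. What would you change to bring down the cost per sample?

I'd barcode during reverse transcription and pool straight afterwards. Pools of 24 would turn 400 gel extractions into 17, with the same reduction in cleanups. Since you're reordering, buy 24 switching oligos with well-separated barcodes, a UMI if you lack one, and a common spacer before the riboguanosines to reduce barcode bias. Equalize RNA inputs, inactivate the enzyme before pooling, remove free oligos before PCR, and give each pool unique dual indexes. Spread treatments across barcodes and pools.

Next, subsample your existing reads to half and a quarter, and rerun the analysis. If the results you care about hold, sequence that much less. Get quotes for a whole lane on a larger instrument, too.

I wouldn't spend long chasing the unusable 35%, since even going from 65% to 80% usable saves under a fifth of the reads. Adding a 5′ blocker to the new switching oligos is a sensible way to curb concatemers, but per-sample rRNA depletion is unlikely to pay. If the short products contain oligo(dT) primer sequence, 5′ biotin-TEG on that primer may reduce them, possibly by hindering switching at its end. The gain is uncertain, so compare it with your plain primer on the same RNA. If you capture on streptavidin, your final PCR must use a handle unique to the switching oligo to exclude poly(A) ends.

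Before the bulk order, rerun your 24 RNAs as one pool and compare counts with the originals, including a sample from another species under a spare barcode to measure cross-talk. Try half-volume reactions and bead-only size selection in the same pilot, keeping the gel if short products rise. Then buy enzyme from a single lot.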